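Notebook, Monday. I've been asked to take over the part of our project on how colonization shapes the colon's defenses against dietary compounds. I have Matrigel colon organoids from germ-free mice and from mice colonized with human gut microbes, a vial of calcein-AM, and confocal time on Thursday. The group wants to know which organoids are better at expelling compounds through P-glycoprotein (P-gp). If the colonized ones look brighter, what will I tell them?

Most people would load the dye, compare brightness and call the brighter group the weaker pumper. I would then be telling everyone that colonization lowers this defense. But although organoids from colonized mice do look brighter, colon tissue from such mice has more P-gp transcripts and more staining, particularly at the apical surface. I need to think about what makes the signal.

First, I have to ask whether my groups could activate the dye differently. Calcein-AM is dark until esterases cleave it, so I'm seeing loading and hydrolysis along with pumping. Colonization raises carboxylesterase 2 transcripts in mouse colon tissue, so faster hydrolysis might be hiding greater efflux. Then again, the tissue differences may fade in culture, and the gap could come from organoid size, dye access or efflux that really is lower. I can't claim a stronger defense from tissue expression either.

Second, where does the pumped dye go? Matrigel organoids are usually apical-in. Their P-gp delivers into a closed lumen, which sits inside the outline I would measure. A harder-working pump need not give me a dimmer organoid.

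Third, I'll check the gap on Thursday. Each group gets wells with and without a saturating dose of a selective P-gp inhibitor, all imaged at identical settings. If the groups still differ with the pump blocked, something besides P-gp contributes. Cyclosporine A brightens both groups, but it isn't selective, and that response alone wouldn't validate my comparison.

Fourth, the project really wants function. As a starting point I'll try monolayers made from these organoids and measure rhodamine 123 transport with and without inhibitor, since that substrate needs no activation. I expect to adjust the conditions.

My slide will describe the brightness, note that whole-organoid images cannot separate hydrolysis from efflux, and mark the P-gp activity difference as unknown.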